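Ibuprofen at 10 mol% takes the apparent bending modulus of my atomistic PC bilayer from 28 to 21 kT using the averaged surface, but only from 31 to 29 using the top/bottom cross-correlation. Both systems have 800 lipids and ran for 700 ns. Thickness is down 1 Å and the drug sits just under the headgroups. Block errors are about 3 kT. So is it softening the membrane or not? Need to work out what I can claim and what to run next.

You can't claim softening yet. If 3 kT is the standard error on each value, the drops are 7 ± 4 and 2 ± 4 kT. Thinning by 1 Å would predict only about 2 kT, so modest softening remains plausible.

The averaged surface includes independent leaflet protrusions, which a drug under the headgroups could enhance, lowering the apparent modulus. These largely cancel in the cross-correlation, so I'd trust that more, but only at low q where the leaflets undulate together. With 800 atomistic lipids, that may leave just two distinct q values, too few to separate bending, tilt and leaflet decoupling.

Before running anything, subtract the cross spectrum from the averaged spectrum for each system. A larger remainder with ibuprofen points to extra protrusion or thickness fluctuations. Then refit using only lipid phosphorus atoms, lowering the q cutoff towards 0.6 nm⁻¹. Real softening should persist at the lowest q with both methods.

Next, run three to five independent 1 µs replicas each at 0, 10 and 20 mol%, with equal leaflet loading and the same protonation state. For the cross-correlation, start with about 1,800 lipids and fit the decoupling wavevector at each dose, since the drug may shift it. A dose trend is your best chance, since resolving 2 kT directly needs roughly twenty times your current sampling. If it stays ambiguous, try lipid director spectra, which also work at your current size.

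For now, you can write: "Ibuprofen thins the bilayer by about 1 Å, with no statistically resolved change in bending modulus," and report both estimates.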